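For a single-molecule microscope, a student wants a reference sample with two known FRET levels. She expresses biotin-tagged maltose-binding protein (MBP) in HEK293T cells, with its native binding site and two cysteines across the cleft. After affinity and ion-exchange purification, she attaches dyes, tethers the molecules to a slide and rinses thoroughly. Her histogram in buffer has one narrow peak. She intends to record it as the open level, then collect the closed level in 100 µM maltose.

Question 1. Can she assign the buffer peak to the open structure?

Not yet. MBP with a wild-type pocket can emerge from these cells closed, apparently around a host ligand that withstands washing and ion exchange. Maltose binds with micromolar affinity and leaves quickly, but a different ligand need not. A narrow peak is just what uniformly closed molecules would give. She should expect maltose to leave it unmoved, and her "open" distance to be short by the whole closure, which can approach a nanometer across the cleft.

Question 2. How should she obtain both levels?

The decisive change is to the protein.

1. Introduce W340A to weaken the pocket.
2. Titrate the labeled mutant, expecting a Kd near 280 µM. Since occupancy = [L]/(Kd + [L]), her planned 100 µM would fill only about a quarter of the sites. She should use 10 mM, which fills 97%.
3. Make a second W340A construct labeled behind the hinge, where closure separates the dyes.
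4. In each state, compare donor brightness with and without acceptor, for example before and after acceptor bleaching. Use a construct lacking the acceptor site to correct for unrelated changes.
5. Accept the buffer peak as open only when maltose raises cleft FRET and lowers hinge FRET, saturably and by roughly the predicted amounts.

Question 3. How can she tell whether her original batch is affected?

She should test it, because the evidence for carryover is thin and the ligand has not been identified. If both pairs with the native pocket read closed and ignore maltose, she should suspect an occupied pocket before faulty dyes. A clear but slightly small response may instead reflect a spread of dye distances. If the protein switches fully, it needs no mutation. If it does not and she must keep the native pocket, she can try bacterial expression or unfolding and refolding, then repeat the test.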